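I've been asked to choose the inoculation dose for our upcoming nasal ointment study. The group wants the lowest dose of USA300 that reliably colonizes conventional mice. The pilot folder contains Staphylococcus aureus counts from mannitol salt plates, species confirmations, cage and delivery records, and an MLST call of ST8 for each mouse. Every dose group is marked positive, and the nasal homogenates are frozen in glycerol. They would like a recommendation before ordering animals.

Picking the lowest dose assumes that the colonies descend from what we gave. Purchased mice can bring their own S. aureus, even ST8, and seven conserved genes won't distinguish that from USA300. If residents kept our strain out, I could be recommending a dose that colonized nothing. The evidence for such matches comes from one facility, and exclusion was inferred, so I need to test our material.

First I'll replate the homogenates and sequence the spa repeat region from randomly picked colonies, alongside our stock and any baseline isolates. A different type points to another strain. I see no baseline cultures in the folder, so matches will also need whole-genome comparison or a validated strain-specific marker.

Typing n colonies misses a strain at frequency f with probability (1 − f)^n. Fourteen per mouse will catch a 20% minority about 95% of the time. Selective plates could find rarer cells, provided I verify that residents can't grow on them.

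For each dose, I'll report the proportion of mice with confirmed inoculum and estimate each animal's burden as total CFU multiplied by the fraction of typed colonies that match. I'll also sort mismatches by cage and delivery, since clustering would suggest prior carriage. Carriers get a separate analysis, because a dose that fails in them might work in noncarriers. If too few noncarriers remain, we need another pilot.

For the new study, every shipment gets nonlethal nasal and fecal cultures before dosing, however clean the last one was. We'll save isolates, check that our assay separates them from the stock, and exclude cages containing carriers. Screening can miss carriage, so sham-inoculated mice from each shipment will have their own cages, and I'll check that they stay negative.

Today I can report only ST8 carriage of unconfirmed origin. The dose recommendation has to wait for the typing.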